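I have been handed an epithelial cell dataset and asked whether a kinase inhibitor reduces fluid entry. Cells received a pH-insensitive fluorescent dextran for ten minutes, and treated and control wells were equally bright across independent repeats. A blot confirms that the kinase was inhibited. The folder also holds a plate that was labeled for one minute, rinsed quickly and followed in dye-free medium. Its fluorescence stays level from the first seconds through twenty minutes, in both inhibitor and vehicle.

Cell-associated dextran builds up as fluid enters and falls as fluid is returned to the medium. That second process causes trouble when it is fast compared with the pulse and the treatment alters it. Latrunculin A in S2R+ cells is such a case, where slower exit conceals slower entry, and I would need a 1-minute pulse and a separate efflux measurement to interpret a null.

Here the rinsed plate already answers the question about exit. Newly internalized dextran stays in these cells for at least twice the length of the assay, under both conditions. Because labeling was brief and readings began immediately, a quickly recycling pool should have shown up. There is no appreciable loss for the inhibitor to prevent, so ten minutes of accumulation is a fair measure of entry.

I will analyze the data as they stand. I will subtract background, average fluorescence per cell within each repeat, and calculate the treated-to-control ratio with its confidence interval. I will report no detectable change in fluid entry at this dose.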